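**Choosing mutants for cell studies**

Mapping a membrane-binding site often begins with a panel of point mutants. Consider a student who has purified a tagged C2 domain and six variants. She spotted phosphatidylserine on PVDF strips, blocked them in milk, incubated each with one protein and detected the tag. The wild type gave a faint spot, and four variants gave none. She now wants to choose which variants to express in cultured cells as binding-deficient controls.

The choice should wait, because blocking beforehand can make a functional variant look inactive. Milk proteins may cover the lipid head groups, although this mechanism is unproven. She should repeat the panel, placing each dried, unblocked strip directly into fresh 5% skimmed milk in PBS with 0.1% Tween 20 that already contains the protein, at one shared concentration within 1–5 µg/mL, for 1.5 hours. Evidence for the benefit is limited, so pre-blocked duplicates with equal incubation and exposure are a useful check. Variants that remain negative then merit confirmation with liposomes.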